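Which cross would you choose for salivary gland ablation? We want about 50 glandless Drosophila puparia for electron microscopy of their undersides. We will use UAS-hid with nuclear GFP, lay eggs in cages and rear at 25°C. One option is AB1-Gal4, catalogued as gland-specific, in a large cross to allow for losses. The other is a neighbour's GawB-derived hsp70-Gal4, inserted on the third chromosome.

Best answer: The first option assumes that a tool acts only where its description says. Descriptions come from limited inspection, and when a tool reaches further, the extra effects get charged to the intended target. Fly sleep researchers see this with a "brain" driver whose apparent sleep rebound probably comes from nerve cord neurons that it also labels.

For you, the extra effect would be death, easily mistaken for the cost of losing the glands. AB1 gives no surviving larvae with hid, and neither do C147, T155 or 34B. Expression in vital tissues is the probable explanation, although it is inferred from the lethality. A bigger cross is unlikely to help.

Borrow your neighbour's line and don't heat-shock it. Despite its name, it is constitutively active in larval glands, and the ablated animals can pupariate. Check its pattern with GFP alone in each instar. Keep the hid cross below 30°C, including on the microscope, and feed fresh, moist yeast paste. Run a pilot to confirm gland loss and measure the fraction p that pupariate, then start at least 50/p hatchlings, using the lower confidence limit for p.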